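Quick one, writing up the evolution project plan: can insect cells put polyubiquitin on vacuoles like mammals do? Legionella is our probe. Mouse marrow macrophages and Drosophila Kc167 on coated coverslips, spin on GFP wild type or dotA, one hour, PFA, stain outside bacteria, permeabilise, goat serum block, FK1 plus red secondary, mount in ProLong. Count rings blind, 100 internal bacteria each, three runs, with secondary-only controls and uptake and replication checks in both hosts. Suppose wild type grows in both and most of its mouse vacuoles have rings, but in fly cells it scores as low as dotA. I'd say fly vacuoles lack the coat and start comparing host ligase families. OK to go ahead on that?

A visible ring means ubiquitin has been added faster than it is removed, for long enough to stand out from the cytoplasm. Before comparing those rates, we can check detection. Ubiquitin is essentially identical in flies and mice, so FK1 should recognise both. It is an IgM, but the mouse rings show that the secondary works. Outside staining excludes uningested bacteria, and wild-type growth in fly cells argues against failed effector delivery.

That leaves the cytoplasm against which the ring must stand out. Is it equally dim in both hosts? Suppose a coat adds 50 units of fluorescence. Over a background of 10 it is obvious, but over an uneven background of 300 it may disappear. FK1 also recognises cytosolic polyubiquitin, so such a background would be real staining, absent from our secondary-only controls. Wild type could then score like dotA with no difference between hosts in addition or removal. This is only a risk, since masking is inconsistent between labs and unsettled for Kc167, but it is cheap to check.

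We should not infer absence or start on ligases yet. We first measure rim and neighbouring cytosol intensities in both hosts under matched, unsaturated imaging. If a mouse-like rim would be clear in fly cells, the intact-cell score stands for that time point. If it would be obscured, we stain vacuoles isolated from postnuclear supernatants of both hosts, with dotA handled alike, and judge the coat from those.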